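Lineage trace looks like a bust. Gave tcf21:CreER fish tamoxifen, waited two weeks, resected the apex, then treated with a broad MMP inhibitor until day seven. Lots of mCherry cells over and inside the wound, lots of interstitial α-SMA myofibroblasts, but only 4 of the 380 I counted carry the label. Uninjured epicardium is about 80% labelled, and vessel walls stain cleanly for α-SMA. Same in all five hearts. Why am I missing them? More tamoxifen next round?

You probably aren't missing them, and more tamoxifen won't help. Those α-SMA cells probably aren't myofibroblasts. After zebrafish resection, fibroblasts activate with little or no α-SMA induction, and the extra interstitial α-SMA under broad MMP inhibition appears to be in other cells. With 80% labelling, a wholly epicardial origin predicts about 300 labelled cells out of 380. Four suggests that, under these conditions, most come from elsewhere. Call them "interstitial α-SMA-positive cells of undetermined identity", and don't count them as fibroblast activation. I'd check these in order:

1. Are the labelled cells activated? Count them and look for postnb and fn1a/b within them, against uninjured hearts. Do this first, as it only needs existing tissue. Check baseline labelling of interstitial fibroblasts too, since surface efficiency may not apply to them.

2. What are the α-SMA cells? Endocardium is my first candidate, though unproven. Stain spare sections for Fli1 as a clue, then test with a kdrl:CreER trace induced before injury. Aldh1a2 or col1a2 alone won't settle it, since both endocardium and epicardium express them. Border cardiomyocytes can express α-SMA, so check myosin in confocal stacks.

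3. What does the inhibitor change? Labelled cells entered the wound, so blocked migration is unlikely. Compare vehicle and inhibitor with unchanged tamoxifen, using five or six hearts each at days seven and fourteen. Count absolute numbers as well as percentages, excluding vessels. At day seven, expect fewer α-SMA cells with vehicle and little overlap in either group. Day fourteen is less certain.

If those leave it unexplained, check that your reporter stays active in these cells. With a GFP-to-mCherry switch, unrecombined cells should still be green, whereas neither colour suggests silencing. Keep these hearts, because your trace has probably worked.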